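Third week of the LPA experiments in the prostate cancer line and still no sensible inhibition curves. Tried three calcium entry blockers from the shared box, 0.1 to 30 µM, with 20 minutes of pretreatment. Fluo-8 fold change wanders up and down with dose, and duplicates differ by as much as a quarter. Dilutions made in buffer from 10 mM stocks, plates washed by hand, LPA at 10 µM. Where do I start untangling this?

Start with the LPA response. At 10 µM it's probably saturating, and the peak mostly reflects store release, which entry blockers should barely affect. You may be plotting washing noise.

1. Run a plate without blockers, checking cell loss and raw baselines. Wash gently or go no-wash until replicates agree within about 10%.
2. Titrate LPA in 0.1% fatty-acid-free BSA and use roughly the EC80.
3. Isolate entry by adding LPA in calcium-free buffer, then restoring 2 mM calcium once the transient ends. Measure that second rise.
4. Dilute fresh blocker stocks serially in DMSO to avoid precipitation, keeping final DMSO at 0.3% throughout, and run triplicates. Read fluorescence before and during pretreatment too, since some blockers, including nifedipine, can themselves raise calcium in some cells and distort fold change.

If curves still wander, replace LPA with 1 µM thapsigargin to check whether the blockers inhibit store-operated entry at all.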